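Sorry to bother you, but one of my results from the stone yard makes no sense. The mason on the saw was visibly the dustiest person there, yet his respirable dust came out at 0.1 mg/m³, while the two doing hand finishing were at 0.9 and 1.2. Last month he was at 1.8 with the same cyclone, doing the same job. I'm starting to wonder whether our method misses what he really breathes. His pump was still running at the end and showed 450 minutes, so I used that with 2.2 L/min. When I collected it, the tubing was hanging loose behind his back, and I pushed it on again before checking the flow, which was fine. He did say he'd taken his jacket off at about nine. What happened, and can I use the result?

The tubing almost certainly came off when he removed his jacket at about nine, so the pump spent the rest of the shift drawing air without passing it through the filter. You can't use the result, but it gives you no reason to doubt the method.

The timer only records pump running time, and your flow check passed because you had reconnected the tube. Your figures imply about 0.1 mg collected in 990 litres. At last month's concentration, that would take only about 25 minutes. Don't recalculate using nine o'clock, though, because the time is uncertain and such a short period wouldn't represent his shift.

1. Record the sample as void, noting the disconnected tubing.
2. Check the tubing and connectors, replace anything slack, and leak test the assembled cyclone.
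3. Repeat a full shift with the pump and cyclone on a harness he can keep on, securing the tube at both ends. Ask him to find you before changing layers.
4. Check it after the first half hour and then hourly. At collection, record any faults before fixing them.

Have the repeat analysed for respirable crystalline silica too. Meanwhile, work from last month's 1.8 mg/m³ and check his water suppression, extraction and respirator, since that much dust could be well over the silica limit on sandstone or granite.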